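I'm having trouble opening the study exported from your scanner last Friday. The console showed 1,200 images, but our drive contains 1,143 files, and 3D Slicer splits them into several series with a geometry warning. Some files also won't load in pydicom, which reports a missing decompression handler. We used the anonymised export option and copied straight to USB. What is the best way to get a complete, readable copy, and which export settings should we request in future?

Ask for a fresh export, since an incomplete transfer probably explains the 57 missing files and the geometry warning.

1. Request the original images promptly, before they are purged, as uncompressed DICOM (Explicit VR Little Endian), with one folder and an image count per series.
2. Ask that anonymisation preserve timing and geometry tags and remap UIDs consistently.
3. Transfer by network, or as a zip with a checksum on a safely ejected exFAT drive.
4. Compare counts per series, since the console total may include scouts and dose reports.

The pydicom error usually just means a missing decoder, so install pylibjpeg, pylibjpeg-libjpeg and pylibjpeg-openjpeg, or python-gdcm. If Slicer still splits a complete cine series, load it as a volume sequence, because repeated slice positions are normal there.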